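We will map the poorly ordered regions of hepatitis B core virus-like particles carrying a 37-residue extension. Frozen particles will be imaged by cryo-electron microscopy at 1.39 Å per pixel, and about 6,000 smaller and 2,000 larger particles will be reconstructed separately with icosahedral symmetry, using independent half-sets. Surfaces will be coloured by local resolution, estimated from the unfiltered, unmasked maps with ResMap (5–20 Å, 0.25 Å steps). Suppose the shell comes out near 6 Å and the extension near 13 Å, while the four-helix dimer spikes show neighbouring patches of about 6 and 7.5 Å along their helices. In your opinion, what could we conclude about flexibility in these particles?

ResMap tests, within a small moving window, for the finest detail detectable above noise. Its estimates fluctuate with local density and noise, and a 0.25 Å step sets the sampling of that search, not its accuracy. With only a few thousand particles, neighbouring patches can readily differ by an ångström or so without any difference in motion. A continuous helix packed in a bundle is also unlikely to alternate between rigid and mobile segments. Real bending would more probably give a gradual decline towards the spike tip, which should recur in independently processed subsets.

The contrast between 6 and 13 Å is much larger and follows a distinct part of the protein. Shell and extension share the same images and alignments, so overall data quality is a poor explanation, although mobility, multiple fixed conformations and departures from icosahedral symmetry would all blur the extension similarly.

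We could conclude that the extension is substantially less ordered than the shell, consistent with flexibility. The patches along the spikes do not establish local differences in flexibility.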